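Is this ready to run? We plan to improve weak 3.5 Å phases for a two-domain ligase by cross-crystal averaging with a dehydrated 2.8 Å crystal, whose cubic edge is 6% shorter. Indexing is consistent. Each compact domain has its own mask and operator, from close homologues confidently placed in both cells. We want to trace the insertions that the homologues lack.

Best answer: You are combining two views of an object that may have changed shape between them. That does harm when one superposition has to serve for parts that have moved separately, because unrelated features get blended. This is probably why a much shrunken crystal can spoil averaging under a crude overall mask. People in that position should start with a closer cell, and reach the shrunken one later by molecular replacement.

Your domains, however, are superposed individually. Any swing between them is already described by their operators, so like density will meet like.

Go ahead with the 2.8 Å crystal, whose different cell supplies useful independent information. Enlarge the domain masks and the solvent envelope to cover the likely insertions, so that they are averaged and not flattened. Then give the program both masks and both sets of operators, let the operators refine, and trace the insertions in the averaged map.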